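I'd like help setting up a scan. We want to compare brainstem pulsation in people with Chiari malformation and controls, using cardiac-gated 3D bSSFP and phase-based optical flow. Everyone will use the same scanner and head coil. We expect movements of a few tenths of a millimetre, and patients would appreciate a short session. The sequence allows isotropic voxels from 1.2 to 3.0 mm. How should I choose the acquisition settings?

The familiar concern about hardware differing between groups doesn't arise, as you have one scanner and one coil.

What needs thought is that you can buy speed with resolution, while your measurement is an inference from changing intensities. It is natural to suppose that bigger voxels merely dilute movement. But an estimator of this kind divides temporal change by spatial gradient, and blurring can reduce both. A voxel containing two substances may also brighten and dim in a way that imitates a shift.

The brainstem is bordered by pulsating cerebrospinal fluid, so a quick, coarse scan could overstate its motion. If you shortened only the patients' scans, you might attribute that excess to the malformation. Even a shared coarse setting might not affect the groups equally, as their fluid spaces differ.

With this method, displacement can be inflated above about 1.8 mm, and matching the matrix and physical smoothing doesn't prevent it. Partial volume is probably responsible, although that hasn't been tested. Choose one size between 1.2 and 1.8 mm for everybody, taking 1.8 mm if time is tight. Pad the images to a common matrix, start with a Gaussian window of σ = 6 mm, and freeze the settings once the field is stable. If someone can't finish, rebook them at that same resolution.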